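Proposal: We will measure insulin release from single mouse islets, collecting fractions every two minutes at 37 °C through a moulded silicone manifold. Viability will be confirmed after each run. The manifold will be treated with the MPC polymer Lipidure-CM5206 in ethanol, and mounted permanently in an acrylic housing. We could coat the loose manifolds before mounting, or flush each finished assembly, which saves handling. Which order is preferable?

Review: Low readings usually raise doubts about islet survival, which your viability test covers. My concern is that either order trusts a film deposited on rubber from a solvent that leaves the rubber nearly unswollen. Chains that cannot enter a surface probably gain little grip on it, and may protect very little.

Here the manifold stands between a tiny amount of insulin and your assay. Any that sticks would be counted as never secreted, and the early peak could look blunted. I can only suspect this for your silicone and for insulin, but it affects the choice.

On PDMS, the ethanol recipe can leave walls adsorbing albumin as though untreated. Using 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform gives blocking that withstands ethanol washing and heat sterilisation, probably through swelling and entrapment. Chloroform attacks acrylic, so coat before mounting, and change the solvent.

Try a brief fill on a spare manifold, using glass and PTFE in a fume hood. Dry until its shape returns and its mass is steady. Then pass an insulin standard at your expected concentration through treated and bare manifolds, and adopt the coating if recovery is better and adequate.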